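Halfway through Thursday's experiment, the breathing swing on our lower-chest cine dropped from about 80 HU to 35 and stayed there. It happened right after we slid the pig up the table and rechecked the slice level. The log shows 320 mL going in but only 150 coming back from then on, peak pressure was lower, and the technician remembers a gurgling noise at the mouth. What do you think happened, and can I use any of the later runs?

You almost certainly developed a leak around the endotracheal tube, most likely because sliding the pig pulled the cuff back into the larynx. The gurgling, lower pressure and missing volume all fit. Returned volume fell to 47% of the set breath and the CT swing to 44% of its earlier value, so smaller breaths can explain the drop without a change in slice level.

There are two versions to tell apart:

- If the tube moved, its depth at the snout will have changed while the pilot balloon may still feel firm. Deflate the cuff, reposition under laryngoscopy, reinflate and retie.
- If the cuff deflated or tore, the balloon will be soft. Inflate to 25 to 30 cmH2O, and replace the tube if it will not hold.

Any scout from after the move may show the tube position.

The later runs cannot stand as measurements at 320 mL, and I would exclude them from the main comparison. Don't rescale them, since the lung is nonlinear and 150 mL only approximates what it received. Deflation time constants are also suspect because gas had a second way out. Check the logged PEEP, end-expiratory HU and blood gases, as lost PEEP and rising carbon dioxide may have changed the lung itself. If PEEP and baseline density held steady and the anatomy matches, you could report the relative regional distribution as an exploratory low-volume observation. The runs before the move remain usable.

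Next time, mark the tube depth, have someone hold the tube during moves, and move the table instead of the pig where possible. Before each run, confirm that returned volume is within about 10% of delivered and that an inspiratory hold gives a flat plateau. After fixing any leak, recruit and repeat the baseline scan.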